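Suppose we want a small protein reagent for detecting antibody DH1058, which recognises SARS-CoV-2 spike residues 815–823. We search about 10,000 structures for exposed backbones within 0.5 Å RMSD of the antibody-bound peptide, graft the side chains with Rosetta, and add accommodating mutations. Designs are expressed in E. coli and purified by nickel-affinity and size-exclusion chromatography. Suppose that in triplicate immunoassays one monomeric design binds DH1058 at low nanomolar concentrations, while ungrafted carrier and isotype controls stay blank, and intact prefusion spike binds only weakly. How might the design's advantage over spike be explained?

Residues 815–823 lie just after the S2′ cleavage site and are partly buried in prefusion spike, so DH1058 must wait for local opening before it can bind. The design holds the same residues on an exposed surface. Could the carrier instead have bent them into a different shape? That is unlikely, since the backbone was chosen to match the antibody-bound peptide within 0.5 Å, and substantial distortion would usually weaken binding. Low nanomolar binding with blank carrier and isotype controls fits a faithful graft. The advantage is best explained by accessibility, perhaps helped by holding the segment in its bound conformation, which makes the design a good detection reagent for DH1058.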